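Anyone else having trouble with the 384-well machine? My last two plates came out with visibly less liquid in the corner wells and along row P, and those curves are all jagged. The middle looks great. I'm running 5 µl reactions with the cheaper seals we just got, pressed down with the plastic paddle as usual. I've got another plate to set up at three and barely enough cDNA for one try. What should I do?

That sounds like evaporation, most likely from the new seals. For three o'clock:

- Borrow a seal of the old type. Press it firmly onto a dry plate, go over every edge and corner, then spin down.
- Leave the outer two rows and columns free of samples and fill them with water.
- If the layout allows, use 10 µl reactions with the same amount of cDNA, so any loss matters less.

If there's time, cycle a plate containing 5 µl of water per well with the old seal first. If row P still loses liquid, suspect lid pressure or warped plates, and use another machine or plate batch. If you can't find a trusted seal, keep the cDNA frozen until you can. Exclude the affected wells from the last two runs.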